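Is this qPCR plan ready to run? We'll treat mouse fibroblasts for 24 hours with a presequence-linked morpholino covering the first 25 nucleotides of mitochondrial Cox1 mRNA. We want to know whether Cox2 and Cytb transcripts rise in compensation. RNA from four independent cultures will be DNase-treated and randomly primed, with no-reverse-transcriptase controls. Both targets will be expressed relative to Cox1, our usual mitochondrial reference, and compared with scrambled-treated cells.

Most people would ask about contaminating mitochondrial DNA, but your DNase step and enzyme-free controls cover that.

I'm more concerned that your reference is the very molecule you are interfering with. Preventing an RNA from doing its job can change how much of it a cell keeps, even when the reagent cannot cut. Any change in a reference then shows up, inverted, in everything divided by it.

If Cox1 fell while Cox2 and Cytb stood still, both would appear to rise, and you would report exactly the compensation you hoped to find.

In cultured human cells, blocking COX1 translation with a morpholino can cause a fast, large and selective loss of its mRNA. The translation block may be responsible, although ribosome inhibitors give conflicting results between labs. For mouse cells this is only a suspicion, so test it first. Treat Cox1 as a target, and sample at about 4, 24 and 48 hours. Calculate 2^(−ΔΔCt) against a nuclear reference and against several untargeted mitochondrial transcripts. Selective loss should appear both ways. Check mitochondrial DNA copy number, and confirm silencing by labeling new mitochondrial proteins under emetine. For your compensation question, normalize Cox2 and Cytb to the nuclear reference.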